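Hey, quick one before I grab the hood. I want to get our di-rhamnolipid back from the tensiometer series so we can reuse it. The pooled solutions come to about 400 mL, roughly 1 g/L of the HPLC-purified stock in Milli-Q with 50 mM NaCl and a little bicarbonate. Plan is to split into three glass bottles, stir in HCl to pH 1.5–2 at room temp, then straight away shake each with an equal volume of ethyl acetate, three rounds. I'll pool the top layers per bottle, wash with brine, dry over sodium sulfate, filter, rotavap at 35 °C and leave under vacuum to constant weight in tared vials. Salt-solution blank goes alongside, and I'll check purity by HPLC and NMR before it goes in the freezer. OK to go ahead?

Acid damage is what I would consider first, since di-rhamnolipid has two glycosidic bonds and an ester linking its fatty acid chains. Cleaving those at a useful rate generally takes stronger acid, heat or prolonged exposure. You are extracting immediately at room temperature, so I would expect little hydrolysis. The low pH also does a necessary job: with a pKa of roughly 5.5, the carboxyl group will be almost entirely protonated, favoring transfer into ethyl acetate.

Could acid follow it through and become concentrated on the rotavap? Wet ethyl acetate carries a little, but most HCl stays in the aqueous layer, and the brine wash and drying reduce the carryover further. Evaporation at 35 °C is mild. Any traces of acetic acid or ethanol from solvent hydrolysis should leave under vacuum, and your HPLC and NMR would reveal appreciable degradation or ester formation.

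Emulsions are the obvious nuisance with a surfactant, but protonation and the salt already present should help the layers separate. Any material that precipitates on acidification stays in the same bottle and should dissolve in the ethyl acetate, which will be the top layer. The small amount of bicarbonate should release most of its carbon dioxide while you stir in the acid, so ordinary venting during shaking is enough.

Then I think about what you will weigh. You have roughly 400 mg in total, or about 130 mg per bottle, which is easy to measure in tared vials. Salt carryover should be small after drying and filtration, and the blank will help expose nonvolatile residues. A gummy product can retain solvent even at constant weight, but NMR will show that. You will recover the free acid, which should dissolve again in your bicarbonate solution.

I would go ahead as planned. I am fairly confident that the risk of degradation or unnoticed contamination is low, and the most likely cost is a modest loss of material during transfers.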